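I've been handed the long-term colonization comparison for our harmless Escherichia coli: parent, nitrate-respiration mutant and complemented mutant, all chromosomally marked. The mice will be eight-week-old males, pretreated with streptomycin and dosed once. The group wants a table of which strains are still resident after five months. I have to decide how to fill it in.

Fecal plating would be easiest, but it asks the bacteria to do two things, stay and be shed, when I care about only the first. Any test with a surplus condition can reject true positives. I remember that screening T cell receptor chains by proliferation loses some that enable tumour killing, possibly because division takes additional stimulation.

Here the surplus condition could put false zeros in my table, inflating the mutant's defect and hiding its rescue. For reasons not established, a strain unseen in pellets for months can sit in the intestine at up to about a hundred times the fecal limit. A complement can stop appearing and still match its parent internally.

So no mouse leaves the experiment for having blank plates. At five months I'll collect final feces, necropsy them all, and plate weighed contents from proximal small intestine, ileum, cecum and colon separately. Each segment gets its own column, and I'll assess rescue there, separately from shedding.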